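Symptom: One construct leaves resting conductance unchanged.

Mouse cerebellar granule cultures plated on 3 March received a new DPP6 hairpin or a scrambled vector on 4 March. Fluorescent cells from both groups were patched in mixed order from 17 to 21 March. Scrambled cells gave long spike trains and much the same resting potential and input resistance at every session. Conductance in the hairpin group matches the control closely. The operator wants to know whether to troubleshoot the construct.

Diagnosis: A working hairpin can look inactive in granule neurons only 8–10 days old, since its effect on conductance is much larger once they have matured. These dates correspond to days 14–18 after plating, and the controls had stabilised. Immaturity therefore does not explain the result.

Action: Accept that the construct produced no detectable conductance change, and troubleshoot it in the ordinary way. Verify the insert and measure DPP6 RNA or protein in transduced cultures. If depletion is poor, try another hairpin. Keep the present recording schedule, as there is no reason to wait longer.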